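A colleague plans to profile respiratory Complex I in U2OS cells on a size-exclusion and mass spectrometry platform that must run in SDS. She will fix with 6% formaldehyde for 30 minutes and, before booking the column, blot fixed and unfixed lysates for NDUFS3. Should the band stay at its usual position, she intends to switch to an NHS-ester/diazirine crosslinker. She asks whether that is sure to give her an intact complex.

No, it isn't sure to, although she has the steps in the right order. After this formaldehyde treatment and SDS extraction, Complex I proteins from U2OS cells run largely as monomers, even while many other complexes hold together. She should expect to need her fallback.

A different crosslinker is a sensible first attempt, as is a different formaldehyde concentration, but neither is a proven rescue. Sparse crosslinking is only the probable cause, and heavily linked material might instead be removed when the lysate is cleared.

For each condition, she should leave the crosslinks intact and look for NDUFS3 moving to high mass relative to the untreated lysate. For the formaldehyde samples, she should also blot aliquots from before and after spinning and filtering, heated at 95 °C for 30 minutes, to reveal any loss.

She should book the SDS column only for a condition that shifts the target. If none does, she should take the project to a system that allows native separation with a mild detergent.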